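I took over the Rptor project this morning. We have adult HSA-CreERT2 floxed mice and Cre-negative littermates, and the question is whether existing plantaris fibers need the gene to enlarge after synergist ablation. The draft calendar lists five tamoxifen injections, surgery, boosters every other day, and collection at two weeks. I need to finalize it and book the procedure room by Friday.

Run as drafted, this could have me blaming fibers for a progenitor defect. Satellite cell descendants activate the HSA promoter while differentiating, so boosters may knock out Rptor in them, probably ahead of fusion. If they then fused poorly, I could lose most of the growth for that reason alone.

So the boosters go. I'll inject on days −18 through −14 and never after surgery. That gap is only a precaution, and I'll verify that both gene and protein are depleted in unoperated muscle.

What about the intact copies arriving by fusion? I'll measure their contribution with in situ hybridization and calculate 1 − e × N0/N1, using starting efficiency e and nuclei per fiber in sham (N0) and overloaded (N1) muscle. Normal growth with plenty of restored transcript would settle nothing. My endpoint will be fiber cross-sectional area, since weight can rise without hypertrophy.

The case for progenitor deletion is thin and reports conflict, so I want my own check. I'll sort myogenic cells on day 5, including differentiating ones, and extend the washout if they show tamoxifen-dependent recombination.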